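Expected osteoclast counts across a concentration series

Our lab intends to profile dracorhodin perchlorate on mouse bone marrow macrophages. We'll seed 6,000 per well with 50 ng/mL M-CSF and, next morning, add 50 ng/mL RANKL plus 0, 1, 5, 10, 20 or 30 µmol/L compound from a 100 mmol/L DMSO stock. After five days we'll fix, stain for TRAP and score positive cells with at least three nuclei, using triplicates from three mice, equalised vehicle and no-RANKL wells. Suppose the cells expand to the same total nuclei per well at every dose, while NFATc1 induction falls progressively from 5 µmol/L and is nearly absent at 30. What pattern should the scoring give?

I start from NFATc1, which drives both TRAP expression and fusion genes such as DC-STAMP. With total nuclei equal at every dose, cell loss cannot explain a decline, so the score should reflect how many precursors differentiate and fuse.

I do wonder whether counting cells could disguise inhibition. One osteoclast with thirty nuclei scores once, while five with six nuclei score five times, so weaker fusion could raise the count. That would require controls to have merged largely into a few giant cells, with treatment reducing size while sparing recruitment. At five days I would expect a mixture of sizes with mononuclear cells remaining, and lower NFATc1 also shrinks the pool able to reach three nuclei. This might soften the drop at 5 µmol/L, but I doubt it would reverse the trend.

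I therefore expect a dose-dependent fall in TRAP-positive multinucleated cells. Vehicle wells should contain many large osteoclasts, and 1 µmol/L should look similar. Counts should begin to dip around 5 µmol/L, fall clearly at 10 and 20 with smaller cells containing fewer nuclei, and approach the near-zero no-RANKL baseline at 30. Those top-dose wells should remain well populated with mononuclear, weakly stained or TRAP-negative cells, indicating suppressed differentiation.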